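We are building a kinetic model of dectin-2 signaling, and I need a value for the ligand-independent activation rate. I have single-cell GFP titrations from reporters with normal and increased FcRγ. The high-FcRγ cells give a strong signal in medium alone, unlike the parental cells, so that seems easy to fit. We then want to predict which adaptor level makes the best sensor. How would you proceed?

Most people would fit the rate to medium-only wells. That probably overestimates it, because sensitized dectin-2 can detect the culture's own glycans.

Compare ordinary medium with 25 mM competing mannose or control galactose, allowing 48 hours for GFP turnover before a 16-hour mock stimulation. If mannose alone suppresses fluorescence while sparing an unrelated pathway, add an endogenous ligand term. Treat the remainder as an upper bound on spontaneous activity, since blocking and clearance may be incomplete.

Rank adaptor levels by maximized dose–GFP mutual information. Optimizing brightness or EC50 could select a less informative sensor.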